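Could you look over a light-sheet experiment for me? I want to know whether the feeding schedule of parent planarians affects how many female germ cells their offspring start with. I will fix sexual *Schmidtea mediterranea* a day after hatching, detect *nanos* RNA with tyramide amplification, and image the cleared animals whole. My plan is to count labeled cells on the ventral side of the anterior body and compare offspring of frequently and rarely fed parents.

Add a probe for *piwi-1*, which marks germ cells and neoblasts. At that age and position, some 60% of *nanos*-positive cells have no detectable *piwi-1* and are unlikely to be germ cells. A *nanos* tally runs about 2.5 times the double-positive tally, and a feeding effect on it could come from either population. Light-sheet imaging of one channel cannot separate them.

Begin by double-staining several one-day-old offspring from each group. Read the channels independently, and inspect neoblasts lying as deep as the cells you score.

If those neoblasts are dim, improve the staining or imaging before calling any cell negative.

If they are bright and nearly all anteroventral *nanos* cells carry *piwi-1* in both groups, the two ways of counting will agree under your protocol.

If they are bright and many *nanos* cells lack *piwi-1*, as I expect, try double positives as your main outcome. Avoid swapping in the germline marker *klf4l*, which would lose almost half of them. Compare the feeding groups on double positives, and list the remaining cells separately as unidentified.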